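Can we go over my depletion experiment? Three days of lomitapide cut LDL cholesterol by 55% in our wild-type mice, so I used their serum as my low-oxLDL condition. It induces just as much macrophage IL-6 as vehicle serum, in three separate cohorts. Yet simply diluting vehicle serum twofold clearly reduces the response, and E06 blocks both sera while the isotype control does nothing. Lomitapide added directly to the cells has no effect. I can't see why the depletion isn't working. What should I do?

You've probably lowered LDL without removing the active oxidized phospholipid. Blocking secretion doesn't stop mice oxidizing the LDL that remains. Total oxLDL is roughly LDL concentration times oxidation per particle, so half the LDL, twice as oxidized, gives your cells the same dose, whereas dilution really halves it. This needs checking for lomitapide, and cholesterol can't tell you. Your controls already argue against a saturated response or drug carryover.

Alternatively, wild-type mice have little LDL, and E06 blocks oxidized phospholipids on other carriers too, including HDL and plasma proteins. The activity may also form during clotting and storage.

First measure total E06 reactivity by competitive ELISA, plus apoB, in equal volumes of both sera. I'd expect similar E06 and higher E06/apoB after lomitapide. Then separate each into apoB lipoproteins, HDL and lipoprotein-free protein by FPLC or ultracentrifugation. Exchange into medium and test equal serum equivalents, with and without E06, including a processed buffer blank for endotoxin.

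Equal activity in the two apoB fractions suggests more per particle. Activity outside the apoB fraction points to another carrier. Also compare fresh, promptly spun plasma, since lower activity there would implicate handling, provided you match the anticoagulant in the serum.

For now, stop calling the lomitapide serum low-oxLDL, and use E06 versus isotype to test dependence on oxidized phospholipid. If you need oxLDL specifically, add it to lipoprotein-deficient serum at 10 to 50 µg/mL alongside native LDL at equal apoB. For an in vivo depletion, you may need to reduce oxidation too, for example with Nox2 knockout mice. Compare drug with vehicle within each genotype, since Nox2 loss has its own effects. Ldlr knockout mice give you much more LDL range, but in either model, first confirm that oxLDL per mL falls, using plasma protected with EDTA and BHT.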